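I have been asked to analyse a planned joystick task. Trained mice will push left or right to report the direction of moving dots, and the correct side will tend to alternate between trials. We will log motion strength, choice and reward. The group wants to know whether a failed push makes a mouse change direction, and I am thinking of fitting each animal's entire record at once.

A quick fit could tell me that failure makes mice persist when they merely have spells of favouring one side. Wheel-turning mice show pooled error repetition even with alternating stimuli, probably because of disengagement. Their switching in engaged trials is known for random sequences, so I must check it for our schedule and joystick.

I will regress choice on bias, signed motion strength and seven lags each of rewarded and failed choices. Flat, positive error weights, or repetition growing over successive failures, will be my cue to split.

For that I can use a hidden Markov model with a logistic choice rule per state, giving it only stimulus and bias inputs. A steep psychometric curve will define engagement. I will assign current and past trials at a posterior of 0.8, keep their original spacing, and refit.

Splitting could create switching, so I will repeat everything on simulated state-changing mice that have our stimulus sequences and no history effects. I will present pooled and state weights together, claiming only switching that exceeds the simulations.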